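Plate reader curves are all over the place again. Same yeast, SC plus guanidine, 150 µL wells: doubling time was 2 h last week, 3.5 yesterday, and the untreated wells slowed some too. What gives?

Since the untreated wells slowed too, I'd suspect something shared by the whole run, most likely the starter culture or temperature. Guanidine can magnify a modest stress, so you may have only one problem.

- The starter may have been in a different state. Older or denser cultures recover slowly, and a long lag can drag down the fitted rate. Start from a fresh colony, regrow the overnight for four to five hours, and inoculate at OD600 0.05. Avoid colonies previously grown on guanidine, which induces petites.

- Reader conditions may have changed. Compare the temperature logs and shaking settings, and look for settled clumps if the traces are jagged. If the edges are worst, suspect evaporation, keep the lid on and fill the outer wells with water.

- The medium may differ. SC varies with batch, age and pH, so use one fresh batch, stored cold and dark. Add guanidine from a single stock to a master mix to avoid tiny additions to each well.

- The fit may be misleading you. Subtract the medium blank and fit log OD over the same early exponential range in each run, because a fixed time window can catch lag or saturation.

Start by overlaying both runs, blank-subtracted, on a log axis. Parallel slopes with a time shift mean that lag or fitting explains the difference. If the slopes really differ, compare the ratio of treated to untreated doubling times. A similar ratio supports a shared cause, while a much larger one yesterday makes it worth remaking the guanidine stock too.

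For the next run, test old and fresh SC, each with and without guanidine, in at least three inner wells apiece. Grow the same starter in a flask of fresh SC at 30°C. If only old medium is slow, replace it. If only the flask grows at its usual rate, look at the reader, and if everything is slow, restreak from the freezer.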